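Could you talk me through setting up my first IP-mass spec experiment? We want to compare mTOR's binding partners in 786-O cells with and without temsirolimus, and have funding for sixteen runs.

I'd immunoprecipitate endogenous mTOR and use label-free quantification, with four biological replicates of four groups: mTOR IP and matched IgG, each with vehicle or temsirolimus. Talk to the facility first about detergents, digestion and whether blanks count against your sixteen runs.

Treat cells at about 75% confluence with 100 nM temsirolimus or matched DMSO for one hour to catch direct effects. Choose 24 hours only if you're after adaptation or loss of mTORC2 signaling, since protein abundance will change too. Grow replicates on separate days, confirm that S6K phospho-Thr389 falls in each, and blot Akt phospho-Ser473 alongside.

Start with two 15 cm dishes per IP, aiming for 2 to 3 mg of protein. Lyse cold in 40 mM HEPES pH 7.5, 120 mM NaCl, 1 mM EDTA and 0.3% CHAPS with protease and phosphatase inhibitors, since Triton and NP-40 disrupt the complexes. Rotate cleared lysate for three hours at 4°C with 5 to 10 µg of antibody crosslinked to magnetic beads. Pick one that binds outside the FRB domain, where the drug and FKBP12 dock. Wash three times in lysis buffer and three times without detergent, moving to a fresh tube for the last wash, then submit for on-bead digestion. Use gloves and fresh buffers to limit keratin.

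Pilot all this by Western, with and without drug, before spending any runs. You want clear mTOR, Raptor and Rictor in the vehicle IP with a clean IgG lane. If recovery there is poor, try another antibody, then consider an endogenous tag.

Ask for randomized run order and DIA acquisition if available, as it leaves fewer missing values. First identify proteins enriched over IgG, then compare treatments after normalizing to mTOR, using limma or similar at a 5% false discovery rate. Expect Raptor, Rictor, mLST8 and SIN1, with FKBP12 appearing and Raptor often dropping after treatment. Depending on cells and detergent, Rictor may also drop this early while phospho-Akt holds. Report that as reduced recoverable association, since weakened complexes may still signal in cells and separate during lysis. FKBP12 is small and easily missed, so inspect proteins found in only one condition separately. Screen hits against the CRAPome contaminant database, and confirm your favorites by reciprocal IP.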